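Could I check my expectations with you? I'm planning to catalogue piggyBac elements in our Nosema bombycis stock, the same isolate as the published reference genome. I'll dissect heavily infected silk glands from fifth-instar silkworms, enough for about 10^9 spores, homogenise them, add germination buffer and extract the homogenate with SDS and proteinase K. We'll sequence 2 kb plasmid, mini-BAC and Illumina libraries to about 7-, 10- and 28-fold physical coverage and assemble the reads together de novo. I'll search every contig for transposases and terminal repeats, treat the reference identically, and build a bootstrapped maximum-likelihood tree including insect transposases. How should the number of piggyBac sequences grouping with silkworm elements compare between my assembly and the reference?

The same isolate should carry essentially the same elements, so the question is what else enters your libraries. You extract the whole homogenate without purifying spores, which makes silkworm DNA the main concern.

A billion spores, each with two nuclei and a genome of about 16 Mb, contain roughly 30 to 70 µg of DNA, and only those that germinate will release it efficiently. Fifth-instar silk glands are enormously polyploid. Roughly a thousand cells, each holding a few hundred thousand genome copies, give on the order of 100 µg per larva. Even allowing for damage from infection, host DNA could match or exceed parasite DNA.

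Might assembly discard it? The silkworm genome is nearly thirty times larger, so with equal DNA masses its single-copy regions would get about one-thirtieth of the parasite's coverage and mostly remain unassembled. However, a family of thirty similar copies would reach parasite-like depth, and silkworm carries many piggyBac-like sequences. These can form short contigs, which your search will include. They will group with silkworm elements with strong bootstrap support because they are silkworm elements.

Expect more silkworm-grouping piggyBac sequences in your assembly than in the reference, with the excess reflecting contamination that mimics horizontal transfer. Purify the spores on Percoll, treat them with DNase, then wash and inactivate it before germination. Check host carryover by qPCR. Accept an insertion only when reads or mate pairs link it to unmistakably microsporidian flanks, since simply removing everything matching silkworm could erase real transfers.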